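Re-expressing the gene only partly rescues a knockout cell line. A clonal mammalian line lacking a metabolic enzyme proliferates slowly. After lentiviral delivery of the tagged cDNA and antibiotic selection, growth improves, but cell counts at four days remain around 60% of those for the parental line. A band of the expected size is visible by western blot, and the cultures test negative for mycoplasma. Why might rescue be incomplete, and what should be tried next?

The likeliest explanation is that the clone grows slowly for reasons unrelated to the knockout, such as clonal variation or an off-target edit. Rescue two or three independent clones, or a fresh knockout pool, alongside parental cells given empty vector and identical selection.

Alternatively, the tag may impair activity or targeting, especially an N-terminal tag on a mitochondrial enzyme, or expression may be too low, high or patchy. Measuring enzyme activity and immunostaining will distinguish these fastest. Normal activity and uniform, correct localisation point back to the clone. Otherwise, try untagged cDNA of the correct isoform at near-endogenous levels.

Compare doubling times a week or two after selection, since 60% at four days could mean just 29 hours versus 24, or simply poorer attachment.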